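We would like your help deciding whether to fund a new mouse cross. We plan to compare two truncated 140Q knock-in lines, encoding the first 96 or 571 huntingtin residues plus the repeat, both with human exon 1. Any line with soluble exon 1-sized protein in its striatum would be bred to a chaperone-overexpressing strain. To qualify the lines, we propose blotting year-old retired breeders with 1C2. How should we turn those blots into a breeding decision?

On westerns of truncated 140Q brain, the exon 1-sized fragment can be present yet give no 1C2 signal, while mEM48 detects both the soluble protein and its aggregates. Your screen could therefore reject two suitable lines. Whether the fragment's shape conceals epitopes or mEM48 is just more sensitive remains unsettled, but the plan is the same either way.

1. Make mEM48 the deciding antibody. Confirm that both alleles retain its epitope, just beyond the proline-rich region, and start at 1:50, allowing for differences between stocks.

2. Replace the retired breeders with mice aged two to four months. The soluble band is still visible at nine months, but it declines in striatum as aggregates accumulate and can vanish by a year.

3. Sonicate the tissue in RIPA buffer and run the whole lysate on a 4-12% or 4-20% Tris-glycine gel.

4. Blot onto nitrocellulose, keeping the stacking region, where aggregates stay. PVDF can lose the fragment even as longer forms remain visible.

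5. Find the band using a repeat-matched exon 1 control, such as R6/2 lysate, diluted because its signal is stronger. Expect about 50 kDa on these gradients. The same protein can appear near 60 kDa on 12% Bis-Tris or at 85-100 kDa on 3-8% Tris-acetate.

6. Since findings differ between laboratories, probe duplicate lanes of knock-in, wild-type and control lysate with mEM48 and 1C2. Require alignment with the control and no matching wild-type band, because mouse IgG heavy chain also lies near 50 kDa.

Expect the two lines to give the same single soluble band. Both yield an N-terminal piece of roughly exon 1 length, so its position won't reveal where an allele is truncated. Identify the lines by genotyping, and fund the cross for each line whose young mice show a band meeting both criteria.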